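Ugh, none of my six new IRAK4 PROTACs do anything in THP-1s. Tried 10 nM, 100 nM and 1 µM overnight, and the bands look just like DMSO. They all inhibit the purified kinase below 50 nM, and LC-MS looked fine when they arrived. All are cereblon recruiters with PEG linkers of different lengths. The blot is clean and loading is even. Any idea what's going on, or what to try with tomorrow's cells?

With all six inactive, I'd first suspect their shared design, but tomorrow's most useful experiment is checking that cereblon works in your cells. Run a known IRAK4 degrader such as KT-474 at 100 nM overnight, or dBET6 at 100 nM for four hours and blot BRD4.

1. If the control works, unproductive geometry or poor entry is likeliest, and kinase inhibition tests neither. Pretreat for an hour with your compounds at 3 to 10 µM, then add a just-effective dose of dBET6. BRD4 rescue shows that they enter and bind cereblon, so change the exit vector or try rigid linkers. No rescue points toward permeability, stability or cereblon binding, and favors shorter, less polar linkers.
2. The compounds may be decomposing, since thalidomide-type ligands hydrolyze in medium. Recheck the stocks and an overnight medium sample by LC-MS, and use fresh dilutions.
3. You may have missed the window. Try two compounds at 0.1, 1 and 10 µM for 6 and 24 hours. A hook effect is unlikely to hide activity at all three original doses.
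4. If the control fails, blot for cereblon and try a fresh thaw or PBMCs.

If even KT-474 leaves your band unchanged while dBET6 works, check the antibody's specificity. If everything checks out and redesigned linkers still fail, try a VHL version.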